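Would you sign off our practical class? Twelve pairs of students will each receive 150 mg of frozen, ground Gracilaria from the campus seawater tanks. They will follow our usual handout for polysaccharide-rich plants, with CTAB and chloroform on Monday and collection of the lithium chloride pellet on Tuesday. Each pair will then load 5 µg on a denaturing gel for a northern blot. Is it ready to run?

I notice that a protocol is being carried over to a new material on the strength of one shared trait. Its many steps were justified by the old material's contaminants. If the new one is less troublesome, you keep all the attrition that those steps inflict on an easily damaged molecule, and get little in return.

The shared trait is polysaccharide, in this case agar, and that alone is no reason for CTAB. Among seaweeds it mainly helps the browns, which are high in phenolics. Gracilaria probably needs fast RNase inactivation more than deep cleaning. Even careful students are likely to end up with half of their load or less, and will blame their own pipetting.

Please change the extraction first. Guanidine lysis and a silica column give agar producers something like a fourfold advantage or more, usually with better-preserved RNA. Have each pair vortex the frozen powder in the guanidine buffer of a standard plant kit, clear it by centrifugation, bind, wash and elute on Monday. Few species have been checked, so rehearse with three portions of the class powder. Print the new handout once each gives over 5 µg, with a 28S/18S ratio of at least 1.0.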